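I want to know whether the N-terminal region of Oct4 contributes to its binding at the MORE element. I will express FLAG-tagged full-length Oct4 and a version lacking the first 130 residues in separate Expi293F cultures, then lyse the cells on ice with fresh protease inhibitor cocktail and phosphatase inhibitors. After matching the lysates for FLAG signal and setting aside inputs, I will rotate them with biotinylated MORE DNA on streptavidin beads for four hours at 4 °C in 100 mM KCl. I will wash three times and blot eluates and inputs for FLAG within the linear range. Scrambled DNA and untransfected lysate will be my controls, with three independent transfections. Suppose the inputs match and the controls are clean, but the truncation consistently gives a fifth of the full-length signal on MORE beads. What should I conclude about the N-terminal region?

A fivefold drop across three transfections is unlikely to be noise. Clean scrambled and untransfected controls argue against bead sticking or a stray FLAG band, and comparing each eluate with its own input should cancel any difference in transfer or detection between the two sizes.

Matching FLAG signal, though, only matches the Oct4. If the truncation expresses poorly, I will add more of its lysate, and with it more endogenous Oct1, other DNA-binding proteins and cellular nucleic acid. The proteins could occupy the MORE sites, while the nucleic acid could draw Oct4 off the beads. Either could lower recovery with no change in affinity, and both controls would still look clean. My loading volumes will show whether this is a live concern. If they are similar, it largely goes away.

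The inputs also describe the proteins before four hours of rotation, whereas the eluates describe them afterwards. Would both constructs survive that long equally well? Cold slows proteolysis without stopping it, and an ordinary cocktail does little against the proteasome, which will be present in this lysate. Removing 130 residues creates a new end and may expose a stretch that invites degradation. If most of the truncation were destroyed during rotation, I would see matched inputs, clean controls and a fifth of the signal, even if it bound MORE perfectly well. The same loss would recur in every transfection.

I therefore cannot yet conclude that the region contributes to binding. I will repeat the pulldown with the proteasome inhibitor MG-132 in every lysate and binding buffer, alongside a DMSO set, topping up with untransfected extract so that total lysate is equal too. I will blot the whole reaction, beads included, for FLAG at the start and at four hours. If protecting the truncation closes the gap, the difference came from degradation. Only if both proteins survive and the gap persists will I say that the region promotes MORE association in extract.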